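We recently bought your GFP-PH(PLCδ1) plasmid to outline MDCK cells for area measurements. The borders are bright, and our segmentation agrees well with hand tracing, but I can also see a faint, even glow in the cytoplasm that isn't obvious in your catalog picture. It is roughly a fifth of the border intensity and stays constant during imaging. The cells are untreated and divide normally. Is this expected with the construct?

Yes, a faint, even cytoplasmic glow is expected. The PH domain binds plasma membrane PI(4,5)P2 reversibly, so some of the protein is always free in the cytoplasm or bound to soluble IP3. Out-of-focus light from the apical and basal membranes can add to it, and how much shows in any picture depends on expression level, optical sectioning and display contrast.

With borders about five times brighter than the cytoplasm, a steady signal and segmentation that matches hand tracing, you can carry on with your measurements as they are. Just measure at a consistent height in the monolayer across samples, since MDCK outlines can differ between the base and the apex.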